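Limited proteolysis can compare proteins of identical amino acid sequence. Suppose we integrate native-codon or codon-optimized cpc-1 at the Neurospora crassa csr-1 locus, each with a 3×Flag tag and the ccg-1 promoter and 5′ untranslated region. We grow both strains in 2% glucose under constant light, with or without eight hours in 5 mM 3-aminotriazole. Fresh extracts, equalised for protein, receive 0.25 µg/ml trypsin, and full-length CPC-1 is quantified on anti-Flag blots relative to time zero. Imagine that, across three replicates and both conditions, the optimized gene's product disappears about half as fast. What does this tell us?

Both proteins have the same trypsin sites, so I read a twofold difference in digestion as a difference in how accessible those sites are. Codon choice can cause that by changing elongation speed and hence folding on the ribosome.

Could the ccg-1 promoter be creating the effect through overexpression? Both strains share the promoter, leader, locus and tag, so these cannot themselves explain the difference, although they limit extrapolation to native expression levels. The optimized gene may still yield more protein, but each sample is normalised to its own time zero. To halve the fractional rate by saturating trypsin, CPC-1 would have to be a major competing substrate, and a transcription factor should be a tiny share of these protein-matched extracts. I'd only need the blots to be in their linear range.

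Could greater abundance instead protect CPC-1 through aggregation or altered partner binding? That is possible, but it would require a substantial share of the protein to change state, and nothing here points to it. Seeing the same difference with and without 3-aminotriazole also makes a peculiarity of one physiological state less likely.

I'd conclude that codon optimization gives CPC-1 a more trypsin-resistant structure, most likely by altering co-translational folding, and that this does not depend on amino acid starvation. Synonymous codons thus influence the protein's conformation despite its unchanged sequence. Greater resistance does not by itself mean that the protein is better folded, more active or longer lived in the cell.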